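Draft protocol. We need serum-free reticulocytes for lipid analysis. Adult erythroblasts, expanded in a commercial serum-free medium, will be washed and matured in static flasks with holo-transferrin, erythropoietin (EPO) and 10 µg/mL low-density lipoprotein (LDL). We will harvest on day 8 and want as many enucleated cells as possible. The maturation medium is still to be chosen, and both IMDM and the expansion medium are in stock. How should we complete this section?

Comments. Dropping serum usually raises fears for viability, but it mainly provides cholesterol, which your LDL supplies.

The additives are specified closely, while the bulk ingredient is left to convenience. Formulations that all keep cells alive need not be equally good at letting them finish developing, and a loss from a poor choice is easily charged to some more conspicuous change.

Even with plasma or serum, media like your two stocks give only about 20–30% enucleation on day 8, and LDL is unlikely to do better. You would probably blame the lack of serum, although IMDM falls short even with 10% plasma.

The base itself matters. Human plasma-like medium (HPLM) with serum gives over 50% and more cells, and with LDL instead the yield is similar or slightly lower. Why HPLM helps is unknown, and the evidence is from a single laboratory.

1. Make up HPLM with 500 µg/mL holo-transferrin, 3 U/mL EPO and your 10 µg/mL LDL.
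2. Seed the washed cells in it, and refresh on days 3 and 6.
3. On day 8, count viable cells, excluding extruded nuclei, and score the CD235a-positive, DRAQ5-negative fraction.
4. Multiply these and divide by the number seeded to record your yield.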